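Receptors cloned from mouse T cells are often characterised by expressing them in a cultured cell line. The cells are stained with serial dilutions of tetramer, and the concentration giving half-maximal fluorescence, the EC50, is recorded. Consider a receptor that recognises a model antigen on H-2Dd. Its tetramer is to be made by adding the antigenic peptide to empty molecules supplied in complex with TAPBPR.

An EC50 reflects the reagent as well as the receptor. Peptides, including excellent binders, displace TAPBPR from H-2Dd slowly. A one-hour preparation retains chaperone through exhaustive washing and can inflate the EC50 about 2.5-fold, making the receptor seem weaker. This figure rests on a single peptide and may vary.

Allow a tenfold molar excess of peptide per MHC monomer to react overnight at 4 °C. Before titrating, compare washed product with unloaded stock on an SDS gel, and accept it only if TAPBPR, at 45–50 kDa, is absent.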